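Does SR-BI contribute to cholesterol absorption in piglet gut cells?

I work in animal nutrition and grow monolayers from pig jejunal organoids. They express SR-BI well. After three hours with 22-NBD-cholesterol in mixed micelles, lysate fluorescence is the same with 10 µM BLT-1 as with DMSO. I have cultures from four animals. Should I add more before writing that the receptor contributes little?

Try another tracer before another pig. NBD-cholesterol can conceal substantial SR-BI activity. With micelles on Caco-2 cells, BLT-1 leaves its signal essentially untouched but removes upwards of 60% of 21-methylpyrenyl-cholesterol uptake. Reports are mixed and pig cells may differ, so test this directly.

Give each probe at 5 µM in lipid mixtures with 2 versus 5 mM taurocholate for three hours. You want a tracer whose uptake climbs steeply once micelles form. Then repeat your inhibitor comparison with both at 5 mM. Rinse with 2 mM taurocholate, dissolve the cells in 0.5% SDS, and quantify using standards in lysate (pyrene 330/400 nm, NBD 470/530 nm).

If only pyrene drops, that supports specific inhibition, and its effect and variance tell you how many animals you need. If both drop, see whether that persists without SR-BI. If neither does, check your BLT-1 stock.

NBD isn't automatically a passive reference, either. Deleting SR-BI can reduce its entry into mouse macrophages, and 50–100 µM ezetimibe can do so in Caco-2. Check ezetimibe and SR-BI or NPC1L1 knockdown first.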